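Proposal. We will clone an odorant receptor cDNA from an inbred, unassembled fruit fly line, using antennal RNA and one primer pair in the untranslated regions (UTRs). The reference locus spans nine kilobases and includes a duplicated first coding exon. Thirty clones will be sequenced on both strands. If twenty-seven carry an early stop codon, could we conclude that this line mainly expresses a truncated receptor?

Review. The inference treats proportions after a selective step as proportions before it. Whenever recovery depends on sequence, poorly recovered members shrink and all others swell. Selections for RNA switches that rely on docking to a complementary strand, for instance, can lose the best switch because it folds over its docking site.

Your selective step is PCR. If the stop lies in a first exon whose transcript amplifies easily, an abundant intact message could be reduced to those three remaining clones. You could conclude that the truncated form exists, but not that it predominates.

In inbred plants, transcripts from duplicated first exons with different 5′ UTRs can amplify so unevenly that changing the primer reverses the majority. I suspect the same is possible in flies. Please include two non-overlapping forward primers from the beginning, each run separately with your reverse primer, and score about twelve clones from each. Resolve disagreements by sequencing the genomic copies before adopting either sequence. For the claim about predominance, use 5′ RACE, which copies outward from a shared exon and needs no gene-specific forward primer.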